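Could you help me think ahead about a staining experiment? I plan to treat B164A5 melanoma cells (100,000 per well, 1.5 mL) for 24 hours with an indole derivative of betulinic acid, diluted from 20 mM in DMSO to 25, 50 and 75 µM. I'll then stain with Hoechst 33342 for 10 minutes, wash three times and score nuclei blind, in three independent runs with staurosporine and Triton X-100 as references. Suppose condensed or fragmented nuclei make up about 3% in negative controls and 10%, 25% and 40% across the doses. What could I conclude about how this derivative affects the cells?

The natural reading is that the derivative causes dose-dependent cell death with apoptotic features. Affected nuclei rise from 3% to 40%, about thirteen times background, and condensation with fragmentation is the pattern you should also see with staurosporine, in contrast to the membrane lysis caused by Triton.

The solvent could in principle undo that reading, because DMSO rises in step with the compound. However, diluting a 20 mM stock to 25, 50 and 75 µM gives only 0.125%, 0.25% and 0.375% DMSO. Cultured tumour lines generally tolerate those amounts for 24 hours, and substantial killing usually takes a few percent. Even your highest level is very unlikely to account for 40% abnormal nuclei, and using 0.375% DMSO in the negative control will document that.

The straightforward interpretation therefore holds. If the three runs agree, you can conclude that the derivative induces concentration-dependent nuclear changes consistent with apoptosis in B164A5 cells within 24 hours, affecting about 7, 22 and 37 percentage points more of the scored cells than in controls.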